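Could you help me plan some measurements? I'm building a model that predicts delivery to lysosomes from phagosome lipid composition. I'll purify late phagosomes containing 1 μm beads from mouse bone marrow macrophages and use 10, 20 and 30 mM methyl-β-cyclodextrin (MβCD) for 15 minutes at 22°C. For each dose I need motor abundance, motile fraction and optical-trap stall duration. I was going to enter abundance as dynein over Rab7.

Change the abundance parameter first. Expect MβCD to remove about half the Rab7 and flotillin while leaving dynein bound but less clustered. Your ratio would tell the model that extraction doubles the motors. Different labs reach different answers here, so make confirmation part of the work.

1. At each dose, blot the same number of phagosomes as in the mock sample. Quantify dynein and Rab7 separately across independent preparations.

2. Image both proteins on single phagosomes, and score dynein clustering. Proceed when imaging and blots agree on what decreases.

3. Take motile fractions and stall durations from the same material. Extraction lowers both, but the evidence for that may not reach beyond *Dictyostelium*, so obtain your own macrophage values.

4. Put dynein-coated beads through the treatment. Unaltered speed and motile fraction mean that basic motor movement is spared. Membrane adaptors remain untested.

5. Incubate another aliquot with 4.2 μM purified *Leishmania donovani* lipophosphoglycan for 15 minutes at 22°C. It evens out dynein, reduces movement and shortens stalls while preserving cholesterol, Rab7 and dynein staining. This separates dispersal from cholesterol and Rab7 loss, although the transport defect could still come from adaptors or membrane mechanics.

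Label these parameters as belonging to briefly treated, isolated phagosomes, since their relevance to intact cells is unproven.

Why would dynein stay when its recruiter leaves? Nobody knows yet. It might have a Rab7-independent attachment through its light intermediate chain. Or the remaining Rab7 might suffice, in which case removing more could release it. Your plan is the same under either guess.

If your dynein falls with Rab7, include motor loss as a candidate cause of reduced transport. If Rab7 alone falls, use dynein per phagosome, leave room in the error range for a small loss, and fit arrangement and activity separately.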